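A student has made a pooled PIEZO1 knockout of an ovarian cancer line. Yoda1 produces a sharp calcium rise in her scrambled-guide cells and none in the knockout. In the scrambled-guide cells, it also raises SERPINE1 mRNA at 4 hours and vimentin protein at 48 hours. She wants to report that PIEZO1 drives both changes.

**Does the calcium result settle this?**

No. Yoda1's slow effects often vanish with PIEZO1 loss, even after four days, but proteins can keep responding while early transcript responses weaken. Labs' results differ, so she must check.

**What should she measure?**

She should measure both markers in both genotypes against time-matched vehicle, in at least three experiments. For each, R = log(knockout fold change) / log(control fold change). Zero means full dependence, and one means none.

**Would persistent vimentin induction be off-target?**

Possibly, but pools can retain functional cells. Deciding requires validated null clones.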